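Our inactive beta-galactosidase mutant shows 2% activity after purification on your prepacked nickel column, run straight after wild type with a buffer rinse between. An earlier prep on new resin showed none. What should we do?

The likeliest explanation is wild-type carryover from the column. A buffer rinse won't remove all the bound or precipitated enzyme, and one part in fifty would account for your result. Set this batch aside and purify the mutant from fresh lysate on a new column reserved for it. Repurifying the existing batch won't help, since both tagged proteins bind nickel.

The quickest check is to assay any mutant lysate saved from before loading, alongside an empty-vector control. Activity at 2% of wild type should be easy to see with ONPG, so inactive lysate points to the purification. You can also run a blank elution on the used column. Activity there supports carryover, although a clean blank doesn't exclude it, because the mutant run may have removed most of the residue.

If the lysate is active too, consider these causes:

- The culture or plasmid stock may contain some wild type. Retransform with sequence-verified plasmid and grow from a single colony, since Sanger sequencing won't reveal a 2% contaminant.
- The host may make its own beta-galactosidase, which will show in the empty-vector control. BL21(DE3) does, so in that strain skip the lysate test and judge by the new-column prep, or switch to a host with lacZ fully deleted.

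If you must reuse the column, strip it with 50 mM EDTA in buffered 0.5 M NaCl, rinse, and clean with 0.5 to 1 M NaOH, within the limits in its manual. Wash back to neutral pH, rinse with water, recharge with 0.1 M nickel sulfate, and rinse and equilibrate. Confirm that a blank elution is inactive before loading.

Clean the sample loop, tubing and sonicator probe too, use fresh concentrators, and purify mutants before wild type in future. If the new prep is inactive, as I expect, report its activity as below your detection limit, established with a wild-type dilution series.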